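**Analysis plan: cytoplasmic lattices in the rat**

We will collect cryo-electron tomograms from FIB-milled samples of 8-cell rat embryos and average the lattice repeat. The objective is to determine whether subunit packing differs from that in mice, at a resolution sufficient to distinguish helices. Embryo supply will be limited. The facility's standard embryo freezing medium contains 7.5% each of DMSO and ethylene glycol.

**Preparation.** We will dissociate zona-free embryos by brief trypsin treatment and mill automatically. In mice, isolated blastomeres yield more lamellae per embryo and better contrast than intact embryos, and 2.33% of each cryoprotectant vitrifies them reliably. The facility medium may therefore be excessive for rat blastomeres, which ice screening alone would miss. The rat dose needs checking, and how much of the mouse improvement reflects dose, hardware or milling is unsettled.

**Cell health.** We will compare blastocyst formation in reaggregated cells and undissociated, zona-free controls.

**Dose comparison.** One batch of cells will be divided between 2.33% and 7.5% each. The lower arm will receive 1.75% for 3 minutes, followed by 2.33% for 3 minutes. Several well-separated cells per arm will be milled identically and imaged on one microscope with matching settings, thickness and defocus. Ice and ribosome contrast will be scored blind.

**Decision.** Crystalline ice at the lower dose will prompt a test of 3.5% each. Similar contrast will mean retaining a reliably vitreous dose and refining milling and imaging. If 2.33% is vitreous and consistently clearer, we will use it for the main collection.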